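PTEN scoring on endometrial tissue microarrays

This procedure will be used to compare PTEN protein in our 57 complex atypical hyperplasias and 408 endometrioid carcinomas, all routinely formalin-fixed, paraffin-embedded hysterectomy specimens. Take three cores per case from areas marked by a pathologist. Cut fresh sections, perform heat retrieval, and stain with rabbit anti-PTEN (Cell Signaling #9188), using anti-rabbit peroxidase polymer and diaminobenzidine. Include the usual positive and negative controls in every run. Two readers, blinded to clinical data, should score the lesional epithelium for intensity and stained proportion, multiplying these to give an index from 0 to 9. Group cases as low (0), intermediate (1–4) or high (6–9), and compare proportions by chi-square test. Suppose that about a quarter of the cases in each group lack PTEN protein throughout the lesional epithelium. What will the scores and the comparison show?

Expected results: About a quarter of each group will score 0 and fall in the low category, which is roughly 14 of the 57 hyperplasias and 102 of the 408 carcinomas. The remainder will score intermediate or high. The frequency of PTEN loss should not differ significantly between the groups. The full three-category chi-square test will also be nonsignificant unless the PTEN-retaining cases divide differently between intermediate and high, which the stated assumption leaves open.

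Basis: Epithelium without PTEN gives no specific staining, so its index is 0. Because the loss extends throughout the lesion, three cores will sample it reliably.

Misclassification would require the antibody to stain PTEN-null cells or to miss retained protein in a substantial number of cases. Neither is likely here. This rabbit monoclonal is suited to paraffin sections, the sections are freshly cut and heat retrieved, and each run has controls. Stromal and endothelial cells also retain PTEN, so true loss appears as unstained glands against stained stroma, while an occasional poorly fixed core is blank throughout and can be recognised as uninterpretable. Both groups are hysterectomy specimens processed in the same way, so the few remaining errors should not favour either.

Interpretation: Similar proportions of negative cases indicate that PTEN loss is already present at the atypical hyperplasia stage, consistent with an early event in endometrioid carcinogenesis.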